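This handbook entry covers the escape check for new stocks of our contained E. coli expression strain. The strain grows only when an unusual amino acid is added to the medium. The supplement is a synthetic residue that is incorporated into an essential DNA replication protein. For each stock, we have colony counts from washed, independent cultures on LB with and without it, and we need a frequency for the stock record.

1. Identify what the supplement supports. LB can undercount escape when cells lack a wall precursor, probably because fragile escapees burst. This residue supports replication, so that reason for adding sucrose and magnesium plates is absent. Use the LB counts.

2. Keep plates until counts stabilise, because escapees may grow slowly.

3. Restreak colonies on unsupplemented LB to exclude growth on carried-over supplement.

4. Divide confirmed escapees by viable cells plated, recording the medium and confidence interval so that stocks can be compared. For empty plates, enter three divided by cells plated as the 95% upper bound.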